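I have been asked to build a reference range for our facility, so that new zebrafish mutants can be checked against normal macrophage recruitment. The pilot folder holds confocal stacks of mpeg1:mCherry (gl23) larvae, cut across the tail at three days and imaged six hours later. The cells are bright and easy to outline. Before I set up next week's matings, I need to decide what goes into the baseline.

A baseline of all red cells would run high, because gl23 also marks some neutrophils. I'll mate these fish to mpx:GFP (i114) and expect roughly one labeled wound cell in seven to show both colors. Cells filled evenly with both go into my neutrophil tally, along with the green ones. Only red cells that lack green, or hold it just in inclusions, enter the macrophage range. I can't borrow a correction factor, since overlap is nearer one in fifty with the color-swapped reporters, so I'll measure it for every genotype.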